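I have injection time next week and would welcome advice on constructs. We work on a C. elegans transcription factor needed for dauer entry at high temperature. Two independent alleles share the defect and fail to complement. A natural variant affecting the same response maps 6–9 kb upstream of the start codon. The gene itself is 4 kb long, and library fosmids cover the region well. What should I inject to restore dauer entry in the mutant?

Most people would pick one fosmid containing the gene and the upstream interval. However, that interval only marks where your strains differ. It hints at distant regulation while leaving shared enhancers undetected, including any far downstream.

Start instead with overlapping fosmids covering about 25–40 kb on both sides, or roughly 55–85 kb altogether. They can recombine in the array. If the interval falls within a neighboring gene, include that gene whole.

Inject the set at about 10 ng/µL per fosmid with a fluorescent marker. During the same week, make lines with each fosmid alone, a compact construct and only the marker. Measure dauer entry at least three times in each of three or more independent lines per mixture.

Should only the full set work, shorten it from each end, and confirm that rescue disappears when the transcription factor gene is disrupted. Should everything fail, extend the coverage or add complex genomic carrier DNA. Support for these flank sizes is limited to one locus, so let your trimming decide the final length.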